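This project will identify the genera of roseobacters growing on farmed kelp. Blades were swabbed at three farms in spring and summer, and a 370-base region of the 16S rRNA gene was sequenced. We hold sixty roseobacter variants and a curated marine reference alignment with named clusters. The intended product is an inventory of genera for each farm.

We will realign the references together with our variants in MAFFT, after removing all inherited gaps. The input will span each candidate cluster and include almost complete sequences from cultured members of every neighbouring genus, since leaving one out could conceal misfiled references. Roseobacter genera can differ by very few bases in this region. Simply adopting the nearest name would carry forward any alignment or labelling errors, and changing tree algorithms would not uncover them.

After choosing a model from the data, we will infer Bayesian and maximum likelihood trees for four datasets: the new and supplied alignments, each with references at full length and cut to 370 bases. We will check whether each named cluster remains a single clade and, where it separates, which branch holds our variants.

A variant will receive a genus only if the new alignment supports that placement at both lengths and any known diagnostic sites agree. Others will be listed by family and database label, and farms will be compared afterwards.

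The evidence for this precaution comes from freshwater Comamonadaceae, so the marine alignment may prove sound. Comparing the four datasets will help us judge that.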